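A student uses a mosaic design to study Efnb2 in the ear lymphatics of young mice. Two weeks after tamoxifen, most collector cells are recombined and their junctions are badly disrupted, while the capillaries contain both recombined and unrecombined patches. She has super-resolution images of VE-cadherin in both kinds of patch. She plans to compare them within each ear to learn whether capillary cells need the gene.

**Can the unrecombined patches define normal buttons?**

No. Damaged collectors can disorganize buttons in genetically intact capillaries within two weeks, without another challenge. Both kinds of patch could be abnormal.

**What comparison should she add?**

She should compare button length, spacing and orientation, per mouse, with capillaries from tamoxifen-treated control littermates. The indirect effect is known only from images, so she must measure its extent.

**Would deleting the gene in every lymphatic cell settle her question?**

No, because collectors would still be damaged. She needs capillary-restricted or sparser deletion that leaves them healthy.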